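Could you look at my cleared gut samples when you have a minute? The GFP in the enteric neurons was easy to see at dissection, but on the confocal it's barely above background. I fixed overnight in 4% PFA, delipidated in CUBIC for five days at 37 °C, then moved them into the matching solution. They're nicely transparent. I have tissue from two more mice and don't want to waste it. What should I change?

My best bet is that five days of warm delipidation cost you the GFP. Gut wall is thin, and prolonged exposure to alkaline detergent can dim or extract the protein. For the next samples, keep the overnight fixation at 4 °C, using fresh, methanol-free PFA at pH 7.4 with the gut opened and pinned flat. Then delipidate for just one to two days at room temperature, protected from light. Wash thoroughly in PBS, match for a few hours to overnight, and image promptly.

The other candidates are fixation, since old or acidic PFA can reduce GFP and raise background, and the matching solution, particularly if it is acidic or the samples sat in it for days. Check your recipe, because CUBIC-R+(M) preserves fluorescent proteins better than the nicotinamide version.

Before committing either mouse, take a few small pieces and image them after fixation, after each day of delipidation, and after matching. Use identical settings and keep one piece in PBS as a reference. The step where the signal drops is the one to change. If even the PBS piece is dim, check the confocal with a known GFP sample before blaming the fixative. Mount the serosal side towards the objective so that you reach the myenteric plexus without looking through autofluorescent mucosa.

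If the signal stays weak, use an anti-GFP antibody with a far-red secondary. This may also rescue your current samples, since quenched GFP often remains detectable. Wash them back into PBS, block, and try the primary at about 1:500 in 0.5% Triton with serum for two to three days, followed by one to two days in secondary before rematching.

If you only need the myenteric plexus, you can skip clearing altogether. Peel off the mucosa and submucosa and image the remaining muscle layers as a whole mount.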